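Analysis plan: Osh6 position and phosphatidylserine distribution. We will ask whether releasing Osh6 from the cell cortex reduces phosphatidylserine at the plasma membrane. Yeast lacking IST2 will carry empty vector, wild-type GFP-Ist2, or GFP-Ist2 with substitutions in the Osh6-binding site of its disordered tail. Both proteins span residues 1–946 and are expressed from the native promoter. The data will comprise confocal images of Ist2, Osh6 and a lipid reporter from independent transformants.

We will use the standard comparison of mutant with wild type. Ist2 variants become hard to interpret when the plasma-membrane-binding end is removed, because the protein can mislocalize and apparently aggregate unless given a substitute anchor. Relocating Osh6 then requires a different design, such as an untested graft onto another ER protein. Our mutant extends to residue 946 and retains both anchors, so that concern does not apply and no redesign is needed.

Reports on Ist2 variants are mixed across labs, so routine imaging will confirm comparable brightness and peripheral patches overlapping a tricalbin.

For each cell, we will calculate cortical divided by cytosolic background-subtracted intensity, separately for Osh6 and the lipid reporter. We will average within transformants and treat transformants as replicates. The primary result will be the mutant minus wild-type difference in reporter ratio, with a 95% confidence interval. Empty vector will show the effect of complete loss.

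If both ratios fall while Ist2 remains at contacts, we will conclude that Osh6 recruitment supports phosphatidylserine delivery.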